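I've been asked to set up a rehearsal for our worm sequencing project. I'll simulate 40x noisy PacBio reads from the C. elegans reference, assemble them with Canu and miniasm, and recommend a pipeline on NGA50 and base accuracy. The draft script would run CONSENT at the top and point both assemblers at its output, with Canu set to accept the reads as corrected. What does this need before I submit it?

First I'll point Canu at the raw reads and turn its correction back on. With simulated worm reads at this depth, the script as written would cut Canu's NGA50 more than tenfold, and I'd be blaming the assembler for my choice of input. Raw reads avoid that loss. The line becomes `canu -p worm -d worm_canu genomeSize=100m -pacbio sim.fastq`.

There's no point using a fast miniasm run to approve the CONSENT file for Canu. Miniasm does much better with those reads, so it would only reassure me falsely.

Next, miniasm needs two branches of its own. One gets the CONSENT reads. The other gets raw reads, with minimap2 for overlaps and Racon for polishing afterwards. Correcting beforehand can help or hurt miniasm depending on the corrector and the data, and I don't know which way CONSENT will go. I can't skip the polishing, or the raw branch will be about as error-ridden as its reads.

Then I'll tabulate two lengths per assembly, the total and the amount in contigs above 50 kb. Both should be near 100 Mb. If the corrected branch is badly short on either, I'll go to the raw-read version before fiddling with overlap thresholds.

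Getting 100 Mb won't tell me the contigs are long, since an assembly can keep its full size at a tenth of the NGA50. So all three go through QUAST against the sequence I simulated from, and I'll record NGA50, misassemblies, mismatches and indels.

I expect Canu on raw reads to beat CONSENT plus miniasm here. That order flips on real Arabidopsis reads, perhaps because simulations are easier or because species and read lengths differ, so our real worm reads should make the final choice. I'll submit these three branches today and keep all three in the script for when those reads arrive.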